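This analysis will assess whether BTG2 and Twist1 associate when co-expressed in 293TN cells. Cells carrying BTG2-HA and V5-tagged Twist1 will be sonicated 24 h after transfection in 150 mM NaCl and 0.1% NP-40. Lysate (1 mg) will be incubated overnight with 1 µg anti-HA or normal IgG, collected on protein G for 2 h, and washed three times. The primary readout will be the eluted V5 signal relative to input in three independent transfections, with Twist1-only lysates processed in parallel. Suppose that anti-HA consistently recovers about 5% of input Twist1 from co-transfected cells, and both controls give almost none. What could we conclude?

The result will be read against the two controls. Almost no recovery with normal IgG would show that Twist1 does not appreciably stick to the beads or to antibody in general. Almost none from Twist1-only lysate would show that anti-HA does not capture Twist1 or its V5 tag directly. Recovery would therefore depend on BTG2-HA being present and being pulled down.

Could the tags themselves hold the proteins together? HA and V5 are short peptides of 9 and 14 residues, have no recognized affinity for each other or tendency to dimerize, and are routinely paired for this purpose. To explain the result, a tag would have to bind its partner tightly enough to survive three washes at physiological salt. Nothing here suggests that, and the realistic route to a tag artefact, antibody cross-reaction, is covered by the Twist1-only sample. Swapping tags is unnecessary.

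Recovery of about 5% of input is a respectable yield for a co-immunoprecipitation, since capture is incomplete and some complexes dissociate during washing. It will be reported for each of the three transfections beside the control values, as a recovery and not as the fraction bound inside cells. As with any pull-down from lysate, the association may be direct or within a larger complex.

We would conclude that BTG2 and Twist1 associate specifically and reproducibly when co-expressed in 293TN cells, as measured by co-immunoprecipitation.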